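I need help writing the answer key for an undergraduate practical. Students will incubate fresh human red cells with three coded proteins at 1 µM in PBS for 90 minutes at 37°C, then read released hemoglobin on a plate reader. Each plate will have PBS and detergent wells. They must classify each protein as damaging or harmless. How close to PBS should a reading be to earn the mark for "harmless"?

Closeness to PBS cannot settle that mark. Such cells reportedly lyse in PBS alone, and seemingly less with bovine serum albumin (BSA), so a protein that both lowers background and lyses cells could match PBS.

Pilot the practical with PBS and 1 µM BSA together. If they agree near the time-zero reading, use either. If BSA is lower, make it zero only when another inert protein matches it. Failing that, have students report both, and accept "damaging" for borderline proteins only with a rising dose response or specific reduction by a mutant or inhibitor. Write the key after that pilot.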